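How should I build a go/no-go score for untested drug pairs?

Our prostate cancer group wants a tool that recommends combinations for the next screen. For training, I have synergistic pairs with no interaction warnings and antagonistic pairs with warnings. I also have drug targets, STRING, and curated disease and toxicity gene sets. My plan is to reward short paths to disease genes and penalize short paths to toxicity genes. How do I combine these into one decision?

Your training classes contrast synergy without warnings against antagonism with warnings. In that comparison, the desirable pairs tend to lie closer to both kinds of gene. Your penalty would therefore work against the pairs you want, and could cancel the reward. Replacing distance with propagation and enrichment matters more than tuning the weights.

1. Filter STRING to scores above 400 and build the normalized adjacency matrix W.
2. Pool both drugs' targets as seeds, with p₀ uniform over them. Apply p ← 0.5Wp + 0.5p₀ until p stops changing.
3. Discard the seeds and sort the remaining probabilities. Draw a line between the curve's endpoints, find the point farthest from it, and keep the genes ranked above that point.
4. Run positive-tailed preranked enrichment against separate disease and toxicity sets of 5–500 genes. Save the normalized enrichment scores.
5. Within each training fold, compare classes with rank-sum tests, examining both directions. Select disease sets that are higher in synergistic pairs and toxicity sets that are higher in adverse pairs. General toxicity and liver injury are likely candidates. Cardiotoxicity and neurotoxicity can still run backward, so inspect their overlap with disease genes and omit reversed sets.
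6. In the same training fold, choose each set's cutoff to maximize balanced accuracy. Expect values somewhere around 1.2, but fit your own.
7. Let each disease set vote +1 above its cutoff and −1 below. Reverse those signs for toxicity sets. Average each category's votes, then average the two results. A positive score means go.

Evaluate on held-out pairs, and report specificity separately. On new pairs, be prepared for about half of the adverse ones to slip through, and possibly all of them in a particular cancer.

A go is only a reason to screen. Your labels entangle efficacy with safety, and the evidence comes mainly from generic warnings, kinase inhibitors and taxanes. Check performance by drug class before trusting the tool more widely.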